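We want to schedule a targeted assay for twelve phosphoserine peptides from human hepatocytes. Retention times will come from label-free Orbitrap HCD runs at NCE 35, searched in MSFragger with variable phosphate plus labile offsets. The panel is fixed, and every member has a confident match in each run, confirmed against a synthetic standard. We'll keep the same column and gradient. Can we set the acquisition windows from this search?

You can. Your search does include intact forms of molecules that mostly shed their modification during measurement. Those candidates contribute little and probably make the acceptance threshold stricter. At NCE 35, using labile offsets alone typically yields about 15% more label-free phosphopeptide matches, so your search may well leave some spectra unassigned.

For that to affect a decision, though, the decision must depend on the missing matches. Yours needs only the elution times of twelve peptides, and all twelve are already identified. Assigning more spectra cannot move their chromatographic peaks.

Keep the existing results, extract each precursor's chromatogram, and centre its window on the apex. Make the windows wide enough for the peak and your normal run-to-run drift, then book the instrument.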